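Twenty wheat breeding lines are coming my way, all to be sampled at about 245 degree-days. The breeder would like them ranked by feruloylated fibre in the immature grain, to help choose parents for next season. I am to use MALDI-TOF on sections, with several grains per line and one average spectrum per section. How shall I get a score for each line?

The natural first move is to spray xylanase and sort by m/z 745 and 877. But I might then be ranking acetylation, because strong acetylated oligomers at 743 and 875 put their M+2 isotopes there. In at least one variety at this stage, feruloylated peaks are discernible with acetylxylan esterase in the digest and indiscernible without it.

I can't assume all twenty lines behave alike, so each gets adjacent sections treated with 4.6 U/mL GH11, with and without Orpinomyces CE6. I'll push the esterase up until one common dose clears every 42 Da ladder. If my two peaks disappear as well, that line gets no ferulate score, and I'll try the enzyme on mature kernels to look for ferulate loss.

Surviving peaks will probably be tiny, less than a percent or so of the nonferuloylated signal, so differences within the grain-to-grain scatter will count as ties. I'll rank on 745 plus 877 relative to the nonferuloylated oligomers, using the esterase-treated sections throughout.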